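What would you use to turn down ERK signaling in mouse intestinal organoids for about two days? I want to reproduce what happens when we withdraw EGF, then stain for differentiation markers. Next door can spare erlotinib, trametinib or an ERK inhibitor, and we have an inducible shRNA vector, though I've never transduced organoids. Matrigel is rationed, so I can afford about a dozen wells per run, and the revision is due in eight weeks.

I'd use trametinib, starting around 30 nM. It blocks MEK selectively and holds ERK down well over two days. Erlotinib at about 1 µM is closer to EGF withdrawal, but also affects other EGFR outputs, so it can't pin the effect on ERK. Keep the ERK inhibitor for confirmation or rebound, and skip the shRNA, which could take all eight weeks and would need to hit both ERK1 and ERK2.

1. Find the dose in one run. Two or three days after splitting, set up duplicate wells of complete medium, no EGF, erlotinib, and 10, 30 and 100 nM trametinib. Match DMSO and refresh at 24 hours.
2. At 48 hours, blot one well for phospho-ERK and fix the other after a one-hour EdU pulse. Choose the lowest dose that resembles withdrawal and leaves the organoids intact.
3. Do three independent runs of control, no EGF, trametinib and erlotinib, with three wells each. Fix in 4% paraformaldehyde for 30 minutes and stain for Ki67, lysozyme, Muc2, chromogranin A and aldolase B.

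Domes of 10 to 15 µL in chamber slides will stretch your Matrigel, but wash gently because fixation loosens them. Keep R-spondin and Noggin constant, since lowering either changes differentiation. The drugs may outdo withdrawal because Paneth cells supply their own EGF.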